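Seeing equal stress-gene expression in tissue dissociated warm and on ice, a hasty reader would call it natural. Yet chilled cells can still switch on heat shock genes as they are separated. An artifact present in both preparations vanishes from the comparison.

Similarly, young neurons filled with dye in living brain slices can show fewer spines, their synaptic protrusions, than neurons fixed in the intact brain. Slicing or filling possibly makes spines retract. In both cases, only less disturbed material exposes the discrepancy.

**Exercise.**

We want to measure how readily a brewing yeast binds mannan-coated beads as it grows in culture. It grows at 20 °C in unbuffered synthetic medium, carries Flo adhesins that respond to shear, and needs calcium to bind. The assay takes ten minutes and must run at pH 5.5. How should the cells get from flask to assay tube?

**Solution.** Any transfer means handling live cells just before measuring them, and cells can react within minutes. A customary wash would reach every tube, as dissociation does, so agreement among tubes would hide its effect. With shear-responsive adhesins, suspect that the culture would look too sticky.

This needs testing in brewing strains, but in yeast displaying the adhesin Als5p, one spin with gentle resuspension can raise initial binding about 1.7-fold without vortexing. Grow the cells in calcium-containing medium buffered with 50 mM MES at pH 5.5, swirl, and pipette slowly into the assay. If an exchange becomes essential, rehearse it with the culture's own medium, accepting it only if binding matches that of never-centrifuged cells.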